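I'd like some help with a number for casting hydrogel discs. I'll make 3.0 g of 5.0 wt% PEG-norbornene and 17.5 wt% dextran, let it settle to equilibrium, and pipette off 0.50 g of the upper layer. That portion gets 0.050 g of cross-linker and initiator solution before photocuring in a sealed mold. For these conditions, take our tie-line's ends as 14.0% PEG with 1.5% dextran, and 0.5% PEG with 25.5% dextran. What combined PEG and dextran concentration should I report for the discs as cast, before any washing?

Use the PEG-rich end of the tie-line and allow for your added solution. The answer is about 14.1 wt%.

Endpoints fail as a guide when the whole two-phase mixture is vortexed and cured at once, and the quantity wanted is the polymer content of the swollen, packed microgels. You will be isolating an equilibrated layer and reporting its concentration as cast. The tie-line gives that layer's composition, and the rest is a mass balance.

First, identify the layer. The PEG-rich phase is the less dense one, so your upper layer contains 14.0% PEG and 1.5% dextran. Together they make 15.5 wt%.

Second, work out how much is available. By the lever rule, the upper phase's share of the total mass is (5.0 − 0.5)/(14.0 − 0.5), or one third. Your 3.0 g mixture will provide 1.0 g, so you can take 0.50 g while keeping the pipette tip well above the interface.

Third, calculate the polymer transferred. That portion carries 0.50 × 0.140 = 0.070 g of PEG and 0.50 × 0.015 = 0.0075 g of dextran, for a total of 0.0775 g. Base your cross-linker amount on the 70 mg of PEG-norbornene.

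Fourth, account for dilution. Adding the cross-linker and initiator solution brings the mass to 0.550 g. The combined concentration becomes 100 × 0.0775/0.550, which rounds to 14.1 wt%.

Finally, mix, fill the mold and cure. Cross-linking joins the chains together, but nothing enters or leaves a sealed mold, so the same mass fraction applies to the fresh discs.

Report them as 14.1 wt% polymer as cast, comprising 12.7% PEG and 1.4% dextran, calculated from the equilibrium phase composition and excluding the cross-linker.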